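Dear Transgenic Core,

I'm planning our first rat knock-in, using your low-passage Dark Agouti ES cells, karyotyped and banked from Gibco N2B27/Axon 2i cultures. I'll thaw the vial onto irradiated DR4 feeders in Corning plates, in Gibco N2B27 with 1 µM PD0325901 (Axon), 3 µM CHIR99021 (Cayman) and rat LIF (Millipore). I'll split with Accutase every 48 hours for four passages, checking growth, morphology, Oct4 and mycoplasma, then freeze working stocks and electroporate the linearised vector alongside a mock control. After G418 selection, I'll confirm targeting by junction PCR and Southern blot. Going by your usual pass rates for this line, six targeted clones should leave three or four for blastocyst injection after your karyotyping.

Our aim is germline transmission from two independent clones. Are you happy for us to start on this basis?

What has to reach the germline is a targeted cell with a normal chromosome set, so I want to know where such cells could be lost between the vial and the blastocyst. The bank is karyotyped, but its descendants face four passages, electroporation, selection and clonal expansion. Rat ES cells readily become aneuploid or polyploid, and an abnormal subpopulation can expand along the way.

Differentiation is one possible loss, since rat cells are sensitive to strong GSK3 inhibition. However, 3 µM CHIR99021 is a standard concentration, this line already grows in 2i, and your morphology and Oct4 checks should reveal serious trouble. DR4 feeders tolerate G418, the mock control shows whether selection kills, and the Southern blot should expose incorrect integration. I would leave all of that alone.

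I hesitate over the forecast of three or four usable clones. The cells were banked in Axon inhibitors, and our pass rates presumably reflect that medium, whereas your CHIR99021 comes from Cayman. The molecule is nominally identical, but preparations can differ in active content and impurities. Because GSK3 inhibition affects spindle behaviour and chromosome segregation as well as self-renewal, a difference could alter chromosome stability. Abnormal cells can grow well, form tidy colonies, express Oct4 and target correctly. They would therefore pass all your checks, enter your working stocks and only show up at our final karyotyping, after weeks of work. I have no grounds to call the Cayman product faulty, but I cannot assume our pass rate transfers, and six clones leave little margin for two independent transmissions.

I am happy for you to start with one change: use the same Axon CHIR99021 as the banked cultures, from thawing through clone expansion. The substitution might well prove harmless, but matching the supplier costs little compared with repeating the targeting. I am fairly confident in the rest of the plan, although a normal karyotype cannot guarantee transmission.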